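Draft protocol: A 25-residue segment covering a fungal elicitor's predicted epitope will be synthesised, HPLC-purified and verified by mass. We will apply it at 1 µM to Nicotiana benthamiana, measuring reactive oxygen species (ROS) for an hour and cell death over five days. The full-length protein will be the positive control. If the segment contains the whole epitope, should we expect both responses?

Comments: Faulty synthesis is the obvious fear, but purification and the mass check cover it. The weaker assumption is that a piece will do alone everything it does within a protein. Isolation can cost a segment some activities and spare others, perhaps by changing its stability or shape.

Here you may see ROS without death. That happens in one fungal elicitor family, even with segments that kill as carrier fusions. You could wrongly decide that killing requires residues elsewhere. A nonlethal peptide does not establish an inactive sequence, so amend the draft:

1. Keep the peptide for ROS.
2. For death, express the identical segment behind His-tagged maltose-binding protein (MBP), purify it on nickel resin and leave it uncleaved.
3. Infiltrate fusion and peptide at 1 µM, alongside identically purified MBP and the full-length fusion.
4. Score days two to five in three independent experiments.
5. Record inactivity at this dose only if the intact fusion repeatedly resembles MBP while the longer protein kills.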